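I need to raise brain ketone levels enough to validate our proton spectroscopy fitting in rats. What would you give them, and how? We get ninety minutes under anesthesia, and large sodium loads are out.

I'd gavage the sodium-free ketone monoester, (R)-3-hydroxybutyl (R)-3-hydroxybutyrate.

1. Fast the rats overnight and give about 3 g/kg 15 to 20 minutes before induction, keeping the volume small to limit aspiration.
2. Scan throughout, checking blood beta-hydroxybutyrate (BHB) and glucose. Expect blood BHB around 3 to 5 mM, but brain levels nearer 0.5 to 1 mM.
3. Fit BHB at 1.20 ppm and include lactate, which isoflurane raises.
4. Validate against rapidly frozen brain extracts, including fed controls. Measure 1,3-butanediol too, because the ester releases it and it overlaps BHB.

If that overlap is unacceptable, infuse BHB free acid neutralized with Tris, titrating to blood BHB and monitoring pH. If brain levels are too low, a few weeks of ketogenic diet beforehand increases transport.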